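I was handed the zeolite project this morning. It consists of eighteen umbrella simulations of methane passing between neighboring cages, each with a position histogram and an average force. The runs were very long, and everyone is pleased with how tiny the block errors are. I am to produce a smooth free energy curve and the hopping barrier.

Those tiny errors are what catch my eye. Long runs reduce sampling error but leave kernel mismatch untouched, so a Gaussian process held to these errors may shrink its length scale to chase residuals, spoiling my barrier. I'll instead add two unknown variances to the covariance diagonal, one for all histogram free energies and one for all forces. I'll sample their logarithms together with those of the kernel's amplitude and length scale, using the leave-one-out score and broad priors. If the noise comes out above the block errors, I'll keep it.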